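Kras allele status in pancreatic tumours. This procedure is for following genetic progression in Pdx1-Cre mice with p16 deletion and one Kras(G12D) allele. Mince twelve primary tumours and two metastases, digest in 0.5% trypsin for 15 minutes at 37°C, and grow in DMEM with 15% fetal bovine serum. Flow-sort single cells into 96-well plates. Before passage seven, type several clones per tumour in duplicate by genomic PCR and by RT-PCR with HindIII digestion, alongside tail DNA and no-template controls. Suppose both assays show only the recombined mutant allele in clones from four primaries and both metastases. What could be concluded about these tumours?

If I imagine concluding that these tumours lost wild-type Kras and being wrong, the step I would suspect is culture. Tail DNA shows that the mouse carried the allele, and blanks exclude reagent contamination, but neither shows when the allele disappeared. Both assays read the same cultured clones, so they would agree even if the loss happened in the dish.

How likely is that? Loss after sorting would have to recur in clone after clone. Loss before sorting would have to arise and largely take over six separate cultures within a few passages, while the other eight primaries, handled identically, did not show this pattern. Losing the wild-type allele is also a recognised advantage for Kras-driven tumours in vivo, where they have had far longer to evolve. I find pre-existing loss much more plausible, although culture could well enrich a minority subclone.

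Could PCR simply have missed the allele? I doubt it, because the wild-type genomic product is normally the shorter, easier one, tail DNA amplifies, and an independent RNA assay agrees.

I would conclude that four of the twelve primaries and both metastases most likely contained tumour cells that had lost wild-type Kras in the mouse, consistent with selection during progression. The clones do not tell me what fraction of each tumour was affected, or whether the mechanism was deletion or copy-neutral loss, and two metastases cannot establish that loss causes spread. Allele-specific digital PCR on microdissected, uncultured tumour would be the way to measure its extent.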